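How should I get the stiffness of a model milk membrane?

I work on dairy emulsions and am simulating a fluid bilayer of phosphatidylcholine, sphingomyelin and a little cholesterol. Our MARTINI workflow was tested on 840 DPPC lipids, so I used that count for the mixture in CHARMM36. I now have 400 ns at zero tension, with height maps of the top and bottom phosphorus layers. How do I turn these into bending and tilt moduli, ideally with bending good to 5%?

Your height maps arise from thermal motion on two scales. Long waves bend the entire sheet and carry both leaflets along, while at short wavelengths each leaflet moves more independently. The shared motion yields the moduli, but only below a decoupling wavevector, qd.

That boundary depends on the force field. For DPPC it is around 1.1 nm⁻¹ in MARTINI and 0.82 nm⁻¹ in CHARMM36. Since the necessary lipid count goes as 1/qd², your tested size may well be inadequate. Check that first.

Take 0.82 nm⁻¹ as a provisional guess and keep q < 0.9qd. Work out your box width, L = √(Na/2), from the total lipid count N and mean area per lipid a. Then tabulate q = (2π/L)√(i² + j²) for integer pairs. You need four or more different nonzero magnitudes. At a DPPC-like 0.63 nm², you have two, and extra frames will not change that.

For pure CHARMM36 DPPC, 1,500 lipids is the lower limit, and about 1,800, or a 24 nm box, suits a 5% target. I would start at that width. Allow considerably more than your 400 ns, since even 700 ns may be insufficient for the slowest waves.

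Fourier transform both maps and average over frames to get C(q) = Re⟨h₊(q)h₋(q)*⟩. Then fit

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Solve for qd together with the bending modulus κ and tilt modulus κθ. Redraw the window using that qd, recount, and go larger if necessary. This matters because the size advice has little testing behind it and does not cover your mixture. In MARTINI, very high cholesterol content can roughly double qd.

For error bars, compare directions with the same magnitude of q and shift the fit limits. If qd is near √(κθ/κ), it will be hard to separate from κθ. Don't judge convergence by matching MARTINI, whose DPPC tilt modulus is about twice the atomistic one.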